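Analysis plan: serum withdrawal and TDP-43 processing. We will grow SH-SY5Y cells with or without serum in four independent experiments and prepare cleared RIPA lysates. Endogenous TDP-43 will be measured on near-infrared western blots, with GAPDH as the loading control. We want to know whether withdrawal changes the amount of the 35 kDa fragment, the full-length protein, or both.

An antibody can show full-length TDP-43 clearly and still miss the scarce 35 kDa fragment. In these lysates, Proteintech 10782-2-AP does not reliably detect the fragment, whereas Abcam ab57105 shows it faintly. We will therefore start with ab57105. Because the evidence is limited and results differ between labs, we will first compare the two.

Duplicate lanes of the same control, serum-starved and TDP-43 knockdown lysates will be probed with each antibody and viewed overexposed. An antibody will qualify if its 35 kDa band falls with knockdown and is strong enough in controls to remain measurable after the drop we want to detect. A fall with knockdown will support the band's identity without proving it.

We will quantify unsaturated raw data, subtract local background and check for spill from the 43 kDa band. Full-length protein will be divided by GAPDH, and the fragment by both GAPDH and full-length protein.

If one antibody qualifies, we will use it. If both do, either will serve. If neither does, we will report the fragment as undetected, not absent.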